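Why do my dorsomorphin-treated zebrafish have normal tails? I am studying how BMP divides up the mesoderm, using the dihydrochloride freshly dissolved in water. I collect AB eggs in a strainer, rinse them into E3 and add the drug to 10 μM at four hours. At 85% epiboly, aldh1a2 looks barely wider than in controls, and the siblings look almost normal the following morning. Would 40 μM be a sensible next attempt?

Dechorionate the embryos before adding the drug, and try 10 μM again. Your description suggests that the chorions stayed on, which reportedly reduces the response to this salt a great deal. Going straight to 40 μM raises the risk of off-target effects.

Start about an hour before dosing, with 0.5 mg/mL pronase for treated and control embryos alike. Once gentle swirling collapses a few chorions, change the E3 three times. Use a wide, flame-polished glass pipette and dishes thinly coated with 1% agarose, and never let the embryos touch air. At sphere, put roughly 30 in 5 mL of E3 plus 5 μL of 10 mM stock, and keep them dark at 28°C.

Look for a moderate phenotype, with aldh1a2 reaching towards the ventral midline and defective tails at one day. Consider more drug only if the response remains weak.

The evidence is thin, amounting to one lab's observation without counts or a tested mechanism. Running half your next clutch intact, with drug and water dishes for each half, will tell you whether it explains your result.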